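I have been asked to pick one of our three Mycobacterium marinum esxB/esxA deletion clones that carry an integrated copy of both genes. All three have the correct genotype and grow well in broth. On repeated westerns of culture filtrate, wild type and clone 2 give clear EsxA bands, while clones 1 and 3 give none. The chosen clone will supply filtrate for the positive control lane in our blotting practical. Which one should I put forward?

Could the empty lanes mislead me? They could if I were predicting intracellular growth. Very little EsxA appears to suffice for that, so a genetically correct complement can grow about as well as wild type without showing a band, and I would keep all three.

But this filtrate is going onto a blot, and nothing will be infected. A visible band is the very property I need, and I have measured it directly. I will choose clone 2 and check the new batch beside wild type and the deletion mutant before class.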